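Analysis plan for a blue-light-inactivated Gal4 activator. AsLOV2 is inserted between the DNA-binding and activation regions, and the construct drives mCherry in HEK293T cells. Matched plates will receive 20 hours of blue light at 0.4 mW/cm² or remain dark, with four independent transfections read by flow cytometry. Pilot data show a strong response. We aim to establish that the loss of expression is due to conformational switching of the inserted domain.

The primary dark-state control will be Q513L, in full-length phototropin numbering, which disrupts signal transfer to the Jα helix. We will not assume that C450V or I532E/A536E is locked. After overnight light, either can switch around twentyfold when the parent switches over a hundredfold. C450A blocks the same step as C450V and offers no assured remedy.

Q513L, the parent and the activator lacking AsLOV2 will each receive both treatments, with detector settings covering the parent's full range. For each transfection, we will calculate R = (dark − background)/(light − background), taking background from plain cells.

The control will pass only if R is near one and its absolute output resembles the dark parent's. The second condition excludes an inactive protein. If a mutant responds while the insert-free activator does not, we will suspect residual switching rather than phototoxicity.

Support for Q513L is narrow, and results from other labs are mixed. We will therefore complete this check at the full dose and duration before attributing the parent's response to switching.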